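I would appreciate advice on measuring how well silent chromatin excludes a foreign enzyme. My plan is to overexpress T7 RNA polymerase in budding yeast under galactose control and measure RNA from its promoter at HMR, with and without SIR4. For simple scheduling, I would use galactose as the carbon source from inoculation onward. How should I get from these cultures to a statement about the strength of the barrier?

A quick result from those cultures would suggest that silent chromatin barely hinders the polymerase. You would see roughly 2.5-fold repression, yet the same system is repressed roughly 200-fold two hours after induction. No cause for the discrepancy has been established.

To see the strong block, withhold galactose at first. Use 2% raffinose with any plasmid selection, and let the cells reach an OD600 around 0.7. Set aside an uninduced sample, add prewarmed 20% galactose to reach 2%, and dilute with galactose medium as they grow. Take your main sample at two hours, making sure that the sir4∆ strain is transcribing strongly.

Quantify total RNA by random-primed RT-qPCR. Fold repression is reporter/ACT1 without SIR4 divided by reporter/ACT1 with it, and an undetectable silenced signal gives a lower bound. Run no-polymerase controls for background, and blot to verify equal polymerase levels.

You can try your simpler schedule alongside, with the same strains and harvest density. Unless it gives the same repression, base your statement on the timed samples and name the induction time.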